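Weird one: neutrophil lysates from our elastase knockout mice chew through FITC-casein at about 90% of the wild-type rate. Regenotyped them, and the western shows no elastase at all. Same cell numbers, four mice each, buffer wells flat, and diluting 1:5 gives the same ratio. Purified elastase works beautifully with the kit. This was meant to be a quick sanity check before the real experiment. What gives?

Your knockout is almost certainly fine, and this is about what I'd expect from FITC-casein. It is a general protease substrate, and neutrophils lacking elastase still have plenty of proteinase 3, cathepsin G and metalloproteinases to digest it. The purified enzyme control shows that elastase can cut casein, but says nothing about its share of the activity in a lysate. Your dilution already argues against saturation, and with four mice each, 90% may be indistinguishable from 100%.

Switch to MeOSuc-AAPV-AMC at about 100 µM in 50 mM HEPES pH 7.4, 0.5 M NaCl and 0.05% NP-40. Start with lysate from 10,000 to 50,000 cells per well, read at 380/460 nm for 30 minutes at 37°C, and compare initial slopes. Expect a large drop in the knockout, with some residual signal because proteinase 3 also cleaves this peptide. Run both genotypes with and without an elastase inhibitor, preincubated for 15 minutes. Sivelestat at about 1 µM is a reasonable start, though it also inhibits proteinase 3, so some inhibition in the knockout wouldn't mean leftover elastase.

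The other possibility worth checking is that you're recovering little active elastase from the wild type. It is very cationic and sticks to DNA and granule debris, so a gentle, low-salt lysis can leave much of it in the pellet. If wild-type activity on the peptide is weak, extract with 0.2% Triton X-100 and 0.5 to 1 M NaCl, without protease inhibitors. Spiking purified elastase into the lysate will distinguish poor extraction from inhibition: if the spike loses activity, suspect your lysis additives or cytosolic serpins. For serpins, isolate the granule fraction before adding detergent.

With the genotype and western agreeing, I'd go ahead with the real experiment and run the peptide assay alongside. If that experiment relies on bulk protein degradation as its readout, though, pilot it first, because the same proteases could mask the difference there too.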